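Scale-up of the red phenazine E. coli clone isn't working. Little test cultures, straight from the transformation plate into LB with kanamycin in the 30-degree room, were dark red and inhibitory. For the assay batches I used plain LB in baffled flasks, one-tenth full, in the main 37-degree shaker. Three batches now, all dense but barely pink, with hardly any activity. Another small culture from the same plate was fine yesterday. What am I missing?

My best bet is plasmid loss, because you dropped the kanamycin. Making a toxic phenazine is costly, so cells that lose the plasmid take over, giving dense, pale cultures. The move to 37 degrees is a close second, since pathway enzymes often fold or work worse there, and both could be contributing. Yesterday's culture suggests the clone itself is fine.

For the next batch, use a fresh colony, kanamycin in both starter and flask (usually 50 micrograms per mL), and 30 degrees throughout. Keep the starter short and harvest at the same age as your good cultures.

These conditions may not matter equally in every setup, so run four flasks from one starter, with and without kanamycin at each temperature. Also dilute a failed batch onto plates with and without kanamycin. Far fewer colonies on kanamycin means plasmid loss.

If even the selected 30-degree flask stays pale, suspect the stronger aeration, and try an unbaffled flask at a higher fill. Pooling many small cultures will get you assay material meanwhile.

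Kanamycin will carry into the filtrate and can inhibit your indicator, so it may explain some of the original activity. Include an empty-vector filtrate grown with kanamycin, and use a resistant indicator. Alternatively, grow with selection, then wash the cells into antibiotic-free medium for production at 30 degrees, though yield may fall.

If your product is 5-methylphenazine-1-carboxylic acid (5MPCA) and red batches are still weak, reducing the filtrate with 5 mM dithiothreitol just before use can increase activity. It may not help everywhere, so test with and without it, in the controls too.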